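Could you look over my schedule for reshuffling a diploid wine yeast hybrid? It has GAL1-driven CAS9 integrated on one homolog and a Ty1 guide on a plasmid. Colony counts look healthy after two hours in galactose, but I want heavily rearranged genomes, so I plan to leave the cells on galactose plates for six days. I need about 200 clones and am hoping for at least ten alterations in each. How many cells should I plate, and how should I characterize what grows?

Budget for about three alterations per clone, excluding aneuploidy, even after six days. Cells that go on cutting mostly die. Those that form colonies have usually lost CAS9, probably through the loss of heterozygosity (LOH) or chromosome loss that cutting provokes. They keep the changes made before that point but gain no more from Cas9, and end up about as altered as briefly induced cells.

1. Induce for two to four hours, then move to glucose. Most cells should survive, so about 300 to 400 cells spread over several plates should give your 200 clones. Repeated pulses are untested as a route to ten alterations.
2. If you also run the six-day treatment, plate roughly a thousand times more cells.
3. Genotype CAS9 and keep the clones that lack it. Treating them as uncut escapers would waste most of your rearranged material. Record the event that removed the gene separately, since survival selected for it.
4. Cure the guide plasmid before analysis, because glucose does not completely silence CAS9.
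5. Sequence a small batch first. Expect roughly half the alterations to be structural and the rest to be LOH. Score a terminal deletion paired with a terminal duplication as one candidate rearrangement. Use long reads or chromosome gels to confirm candidates and detect balanced events.
6. Check that nearly all deletion and duplication breakpoints fall in the targeted repeats. Most LOH boundaries will fall elsewhere, which alone is no evidence of off-target cutting.
7. If you need a rate, divide events by clones in the pulsed set, assuming one division. Lingering Cas9 makes this approximate. The six-day set cannot supply a rate because its effective exposure is unknown.

These planning figures have little testing behind them across guides and strains, and the timing of CAS9 loss is inferred. Put a few clones from each schedule in your first sequencing batch, and let their counts set the final budget.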